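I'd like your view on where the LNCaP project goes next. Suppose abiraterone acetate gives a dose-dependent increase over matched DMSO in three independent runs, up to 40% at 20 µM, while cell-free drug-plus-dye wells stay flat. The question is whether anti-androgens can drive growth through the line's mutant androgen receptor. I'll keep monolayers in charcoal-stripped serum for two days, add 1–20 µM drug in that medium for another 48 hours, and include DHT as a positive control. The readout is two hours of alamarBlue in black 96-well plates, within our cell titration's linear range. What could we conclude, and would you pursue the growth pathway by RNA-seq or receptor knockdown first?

Three runs against matched DMSO would make the increase believable, and flat cell-free wells would rule out the drug reducing the dye or fluorescing appreciably by itself. What remains is that treated and control wells may differ in how fast each cell reduces resazurin, as well as in how many cells they hold. Your titration shows that signal follows number when the cells are all in the same state. It cannot show that a treated cell gives the same signal as an untreated one, and the cell-free wells miss anything that requires cellular enzymes.

That gap matters with this compound. Cells remove the acetate to give abiraterone, a steroid that both inhibits and is processed by steroid-metabolising enzymes, including NAD-dependent ones. At up to 20 µM, altered redox balance or a stress response could plausibly change dye reduction in a reproducible, dose-dependent way. Meanwhile, LNCaP cells divide slowly in stripped serum, so 40% more cells in 48 hours would be a substantial response. It is possible, since the mutant receptor accepts unusual ligands, but the same signal could come from an unchanged or even smaller population.

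DHT doesn't settle it, because androgen signalling increases metabolism and cell size as well as division. Nor would knockdown, since losing the receptor could abolish a metabolic response just as it would a proliferative one. RNA-seq might show cell-cycle transcripts, but it is an expensive and indirect way to learn whether there are more cells.

So you could conclude that abiraterone acetate raises resazurin reduction per well, but not yet that it drives growth. Before either follow-up, I'd repeat the dose series with DMSO and DHT, read alamarBlue, and then count stained nuclei in those same wells, without washing, as LNCaP cells detach easily. If counts rise with the signal, do receptor knockdown first, with counts as the readout. If they stay flat or fall while DHT raises them, drop the growth interpretation for this drug under these conditions. If DHT also fails to raise them, extend the exposure before judging.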